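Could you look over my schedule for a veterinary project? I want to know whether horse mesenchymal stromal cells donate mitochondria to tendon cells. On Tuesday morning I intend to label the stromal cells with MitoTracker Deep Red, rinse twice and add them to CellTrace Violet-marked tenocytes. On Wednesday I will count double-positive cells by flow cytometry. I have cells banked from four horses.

Move the labeling to Monday morning. Two rinses clear the medium, but the stromal cells will go on losing dye from inside. Tenocytes that absorb it become double-positive without receiving any mitochondria, and could easily outnumber true recipients.

On Monday, give the adherent cells 100 nM dye in complete medium for 20 minutes at 37°C. Follow with a PBS rinse and five changes of growth medium. Then let them sit in dye-free medium for 24 hours, timed identically for each horse. On Tuesday, discard that medium, rinse, harvest, wash the pellet twice and mix one donor per tenocyte.

Don't assume a day is enough for horse cells, as the evidence comes from imaging a few human cell types. Each time, expose extra tenocytes to filtered medium that the rested donors have conditioned for the length of your assay. Their positive percentage and median fluorescence should match those obtained using unstained donors. Dye could still travel through direct contacts, so back up your main result with confocal imaging and a genetically encoded mitochondrial label.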